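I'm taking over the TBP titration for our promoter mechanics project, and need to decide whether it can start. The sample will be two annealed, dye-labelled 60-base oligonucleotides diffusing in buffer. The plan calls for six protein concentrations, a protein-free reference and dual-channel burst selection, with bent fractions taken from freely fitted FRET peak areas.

I'll be attributing whatever appears on adding protein to its action on the DNA. That can fail when a third component is present, because an effect needing both it and the protein leaves the reference clean. Origami force clamps are such a component. With protein they can show a middle population, cause unknown, which inflates bending if counted. It is fitted at fixed area once shown to be constant on origami and absent from free DNA.

Is there any carrier in my tube? Two annealed oligonucleotides make only a free duplex, the very sample against which that background is identified. There is nothing to remove, and imposing a fixed middle component could take area from real signal. I'll start the titration as planned and let the peak areas vary.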